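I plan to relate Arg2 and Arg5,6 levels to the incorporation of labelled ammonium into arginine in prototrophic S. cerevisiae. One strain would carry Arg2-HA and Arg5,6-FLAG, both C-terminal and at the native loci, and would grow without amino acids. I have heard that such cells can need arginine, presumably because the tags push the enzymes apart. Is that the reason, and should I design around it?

Yes, design around it. In at least one prototrophic background, C-terminal tags on this pair make cells require arginine, although either tag alone leaves plate growth normal. Your explanation is possible but has not been demonstrated. Each tag or its resistance cassette might instead lower its enzyme's amount, processing or activity, with the two losses adding up.

Your question allows you to measure each protein in its own strain. Grow the two single-tagged strains beside the untagged parent, and measure label incorporation in all three, since healthy colonies do not guarantee normal flux.

Should you later need both tags in one cell, verify two independent isolates. Wash them, the parent and both single-tagged strains, adjust to OD600 0.5, and spot 3 μL of tenfold dilutions on minimal agar with and without 1 mM arginine. Accept the pair only if both isolates match the controls. Repeat this in any mutant you add, because the pair that fails depends on genotype.

For this labelling experiment, build Arg2-HA and Arg5,6-FLAG as separate strains.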